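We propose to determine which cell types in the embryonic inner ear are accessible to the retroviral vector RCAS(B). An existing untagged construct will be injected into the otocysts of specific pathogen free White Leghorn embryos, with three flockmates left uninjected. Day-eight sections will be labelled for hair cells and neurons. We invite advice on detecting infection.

**Review.** This treats animals from one source as uniform and free of anything resembling the introduced genes. Stocks can harbour relatives of those genes, whose effects are then misassigned. Supposedly identical yeast stocks, for example, can carry an antidote that makes a related spore-killing gene look inactive.

Here the relatives are inherited proviruses. They make Gag, the customary marker, so uninfected cell types could be declared accessible. Such staining is common in certified embryos, resembles clones and varies among flockmates, so three negative controls would not validate it.

Please specify a subgroup B envelope antiserum, or a B-specific gp85 in situ probe, since the inherited loci are subgroup E. Confirm that it labels infected tissue and spares uninjected Gag-positive tissue.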